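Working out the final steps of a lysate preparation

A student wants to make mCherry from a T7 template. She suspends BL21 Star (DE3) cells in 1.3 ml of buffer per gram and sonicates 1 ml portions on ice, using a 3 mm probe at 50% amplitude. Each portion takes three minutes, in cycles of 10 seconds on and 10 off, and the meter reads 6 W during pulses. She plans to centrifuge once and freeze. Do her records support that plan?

The answer follows from what determines an extract's yield.

1. Sonication opens cells and releases their translation machinery. Too little leaves cells unbroken, while too much reduces the activity of the extract. Yield therefore peaks at an intermediate dose, around 540 J/ml with this setup.

2. The best finishing treatment depends on where a lysate lies relative to that peak. At around 1,070 J/ml, some lost activity can be regained by run-off, in which the clarified lysate spends an hour at 37°C and is centrifuged again. This may remove interfering material released by harsh lysis, but that explanation is untested. At the peak, BL21 Star performs well without it. We therefore need her dose before we can judge her plan.

3. Energy is power multiplied by the time during which it is delivered. The probe delivers nothing during rests, so the formula is:

   Dose = power × elapsed time × fraction of time on ÷ volume.

4. Her three minutes are 180 seconds, and the probe is on for half of them. Substituting gives:

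   Dose = 6 W × 180 s × 0.5 ÷ 1 ml = 540 J/ml.

5. Her probe, amplitude, pulse pattern, portion size, and cell concentration match the conditions for which 540 J/ml is optimal. She has not over-sonicated, so the reason for adding run-off to this strain's preparation is absent.

6. She can finish in the ordinary way. She adds DTT to 3 mM, centrifuges at 12,000 × g for 10 minutes at 4°C, and draws off the supernatant without disturbing the pellet. She then divides it into aliquots and flash-freezes them.

Her plan is right as it stands, and the extract can go into her mCherry reactions without any further treatment.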